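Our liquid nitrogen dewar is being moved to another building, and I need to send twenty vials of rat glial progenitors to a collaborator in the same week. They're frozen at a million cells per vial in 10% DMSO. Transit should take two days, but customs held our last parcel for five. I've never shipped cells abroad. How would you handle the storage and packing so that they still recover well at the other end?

Use a liquid nitrogen dry shipper rated for at least ten days, since dry ice can run out in customs.

1. Transfer the vials on dry ice to another nitrogen store before the move, avoiding a stay at −80°C.
2. Have your collaborator confirm import permits, and get the courier's broker to check the paperwork.
3. Charge the shipper for 24 hours, pour off free liquid, check its weight and add a temperature logger.
4. Send a few vials on a Monday, and the rest once those recover, if timing allows. Keep a reserve.
5. Ask for transfer into nitrogen on arrival.

Include instructions to thaw quickly at 37°C, dilute slowly, spin at 200 g for five minutes and plate with your usual coating and growth factors.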